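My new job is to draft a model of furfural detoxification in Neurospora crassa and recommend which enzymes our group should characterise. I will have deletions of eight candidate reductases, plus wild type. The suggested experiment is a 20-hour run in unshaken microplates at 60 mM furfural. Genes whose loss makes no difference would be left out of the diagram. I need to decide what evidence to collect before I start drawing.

A quick diagram could omit an enzyme that matters. A deletion can give an ordinary curve in this assay and still be markedly sensitive on agar. If absorbance mainly captures the start of growth, I would be overlooking later extension. If the defect instead needs prolonged stress, the wells would be too gentle, given that 60 mM holds wild type back far longer on agar.

I can plan without choosing between those ideas. All eight strains go into both formats at 0, 15, 30 and 60 mM, since a phenotype can be confined to part of that range. I will track colonies for several days and compare each treated-to-untreated extension ratio with wild type's. Lag and growth get separate columns, as do germination counts at four and six hours with and without 30 mM.

For each repeatable difference, I will put the gene back and redo the revealing assay to test its responsibility. Until a deletion has looked normal on every measure, its reductase stays on my candidate list.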